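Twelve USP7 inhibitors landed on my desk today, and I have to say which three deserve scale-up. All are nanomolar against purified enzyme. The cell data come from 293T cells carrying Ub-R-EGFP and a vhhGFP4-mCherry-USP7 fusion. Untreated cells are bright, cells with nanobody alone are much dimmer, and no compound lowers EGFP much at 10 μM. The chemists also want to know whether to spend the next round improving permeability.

Both decisions assume that stopping USP7 would make these cells dim, and nothing here shows that. Tightly bound through vhhGFP4, even dead USP7 can protect the reporter almost fully. Nanobody alone protects less, so that control promises a window we may not have. Subtracting the proper background would leave little but noise. I need a looser tether before I rank anything.

First, I will put R35Q into the nanobody, keeping mCherry and USP7 after it. Because numbering varies, I will look for the arginine just before the conserved framework 2 tryptophan. This should remove most protection by binding while costing about half the active rescue. E103Q is my reserve, but I won't combine them, since that loses useful recruitment.

Next, I will transfect each nanobody with active USP7, dead USP7 and no enzyme, alongside untethered USP7. To correct for expression, I will bin cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. M is the mCherry level where that curve crosses an EGFP threshold set from untransfected cells, and relative activity is M(reference)/M(test).

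I will keep the variant that best separates active from dead while staying bright. A bright dead fusion needs weaker binding, whereas an active fusion resembling untethered enzyme means I overshot. FT671 must lower EGFP before I trust the system.

Then I will make stable pools, apply dilution series of all twelve compounds for 16–24 hours, and fit EGFP relative to untreated cells for IC50 values. A similarly validated USP28 fusion will flag nonspecific effects.

The three most potent compounds that pass this counterscreen go forward. Cellular potency can truly be hundreds of times weaker than biochemical potency, so permeability may yet deserve attention, but today's flat curves cannot justify that work.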